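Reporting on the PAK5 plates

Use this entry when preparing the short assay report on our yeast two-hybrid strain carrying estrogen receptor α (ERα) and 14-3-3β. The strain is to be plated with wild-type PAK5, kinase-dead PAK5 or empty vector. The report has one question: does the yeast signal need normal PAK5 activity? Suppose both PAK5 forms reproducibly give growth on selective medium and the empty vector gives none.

1. Identify what the claim covers, because that determines whether plates are enough. Growth with a dead mutant misleads when it is used to dismiss phosphorylation or an effect in human cells. Overexpressed PAK5 does need its activity to increase ERα phosphorylation and capture by 14-3-3β in HEK293 experiments. This report concerns only the yeast signal, which the plates measure directly.

2. Look at the empty vector. Its lack of growth shows that the signal depends on adding PAK5.

3. Read the mutant in the ordinary way. It lacks normal activity and still supports growth, so the reporter can operate without that activity. No mammalian experiment is required, since its outcome could not change this answer.

4. Name the system in your sentence and make no statement about whether ERα is phosphorylated, because growth does not measure that.

5. Enter the answer as no, and submit the report with this wording: "Normal PAK5 kinase activity is not required for the ERα and 14-3-3β two-hybrid signal in yeast."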